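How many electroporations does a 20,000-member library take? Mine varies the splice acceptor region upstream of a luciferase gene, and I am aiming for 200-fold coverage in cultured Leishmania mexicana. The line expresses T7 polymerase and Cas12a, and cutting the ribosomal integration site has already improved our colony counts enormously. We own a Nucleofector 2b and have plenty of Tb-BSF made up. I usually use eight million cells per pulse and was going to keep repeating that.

About four will do if you change the setup. Cutting supplies one gain, and the Lonza Basic Parasite Nucleofector kit adds roughly another 20-fold over Tb-BSF. Repeating your present pulses would take around a thousand.

Fill each kit cuvette with 10⁸ cells in kit reagent, 10 µg of linearized donor and 10 µg of crRNA template, totaling 120 µL, and run X-001. At approximately one transfectant per 100 cells, you need 20,000 × 200 ÷ 10⁶ = 4 cuvettes. Only one laboratory's work supports the kit's advantage here, so confirm your rate with a limiting-dilution pilot.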